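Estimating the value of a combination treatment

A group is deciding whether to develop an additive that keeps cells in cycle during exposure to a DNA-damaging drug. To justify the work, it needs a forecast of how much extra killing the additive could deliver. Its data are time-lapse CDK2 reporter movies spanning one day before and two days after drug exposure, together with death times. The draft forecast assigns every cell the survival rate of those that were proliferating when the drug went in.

The forecast requires the survival of cells that remain in cycle. The initially proliferating group also includes cells that the drug made quiescent, whose better survival makes the additive look less useful.

Use post-treatment traces to separate already quiescent, converting and persistent lineages. Estimate the extra killing as overall survival minus persistent survival. Early deaths inflate this estimate, so recheck among cells classified alive after most conversions. Test the prediction in p21-knockout cells, which lack spontaneous quiescence, against wild-type and vehicle controls. Two-day survival does not establish long-term regrowth.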